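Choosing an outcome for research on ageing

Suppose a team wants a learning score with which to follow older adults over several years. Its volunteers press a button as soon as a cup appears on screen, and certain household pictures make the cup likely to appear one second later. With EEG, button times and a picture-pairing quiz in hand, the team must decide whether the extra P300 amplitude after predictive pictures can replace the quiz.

The decision depends on what that amplitude measures. Someone who knows the pairings but waits cautiously for the cup could score near zero, because the enhancement appears to accompany trials on which the cue is put to use. Growing caution would then look like failing memory.

To find out, measure parieto-occipital amplitude 300–600 ms after cues preceding correct detections. Treat early and late phases separately, and likewise aware and unaware volunteers. Within each person, pair low-probability trials with unused high-probability trials whose response times agree within 5 ms, and average the high-minus-low differences. Repeat at 10 and 15 ms. Next, sort high-probability trials by response time and subtract the slowest third's amplitude from the fastest third's. Compare both results with the original score, using participant-level confidence intervals.

When the matched difference disappears and the speed difference reproduces the original, the quiz must stay. A difference surviving all tolerances supports sensitivity beyond speed, although scarce low-probability targets may leave individual scores unreliable. Evidence is limited and laboratories differ, so run both checks in the population you intend to follow.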